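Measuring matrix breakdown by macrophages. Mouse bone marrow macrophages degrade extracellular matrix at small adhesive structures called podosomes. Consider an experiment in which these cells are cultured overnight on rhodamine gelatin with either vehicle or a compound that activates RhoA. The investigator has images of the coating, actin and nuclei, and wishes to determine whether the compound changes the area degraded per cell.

The customary analysis counts all dark pixels, but this includes gelatin that was pulled away. A treatment that alters contractility can make cells rip a coating that withstands controls, masking or even reversing an inhibition. Therefore, inspect raw images from every group first. Working blind, outline sharp gaps beside bright folds and report their area separately. Omit gaps and folds from background estimation and thresholding, then divide digested area by nuclei in the remaining regions. These criteria lack formal validation, but true tears should survive metalloprotease inhibition.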